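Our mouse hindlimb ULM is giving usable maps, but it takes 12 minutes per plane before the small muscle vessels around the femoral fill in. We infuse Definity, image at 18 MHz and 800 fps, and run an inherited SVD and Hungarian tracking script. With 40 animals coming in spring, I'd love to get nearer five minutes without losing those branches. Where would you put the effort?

I'd put it into recovering more tracks from the data you already have. Cut a few 12 minute recordings to five, and score each processing change by how many small branches from the full map it recovers.

Start with detection, removing any cap on bubbles per frame that you routinely reach, since it favors bright peaks over dim muscle bubbles. That also admits false detections, so suppress background before localizing and threshold against local noise. Then lower the SVD cutoff, stopping before clutter returns, and try blocks of one to two seconds, since slow muscle flow is easily removed with tissue. For tracking, allow gaps of two or three frames and try a minimum length of 10 to 15 frames. Use separate slow and fast passes, because a linking distance suited to the femoral creates false links in muscle. Run precontrast data through the same settings to catch invented vessels.

Next, try 1.5 and 2 times your infusion rate in a couple of mice. Small vessels fill only as fast as bubbles enter them, so a higher frame rate won't help, and some femoral crowding is acceptable if you aren't measuring there. Keep the limb warm and the syringe gently mixed. If overlap becomes limiting in the branches, separate the signals by flow direction before localizing.

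Also check how much of those 12 minutes is spent saving data, as dead time could be your cheapest gain. If five minutes still loses branches, take fewer planes at seven or eight, and fix the protocol before spring.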